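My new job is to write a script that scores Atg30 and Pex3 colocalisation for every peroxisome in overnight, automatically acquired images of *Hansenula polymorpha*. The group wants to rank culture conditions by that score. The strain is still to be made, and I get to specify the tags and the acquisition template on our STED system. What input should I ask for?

I'll request Pex3-Halo with silicon rhodamine in STED, plus simultaneous confocal Atg30-GFP. Even with HaloTag, Atg30 is weak and sparse in STED: I could locate it, but profiling takes more signal. Noise drags correlations towards zero, so my ranking could end up reflecting abundance.

The price is a score at confocal resolution, which I accept. My script will fit circles to the Pex3 rings, sample GFP in a band twice as wide as the marker's, and smooth both profiles with a moving average. Each output row will hold Pearson's r and Atg30 intensity.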